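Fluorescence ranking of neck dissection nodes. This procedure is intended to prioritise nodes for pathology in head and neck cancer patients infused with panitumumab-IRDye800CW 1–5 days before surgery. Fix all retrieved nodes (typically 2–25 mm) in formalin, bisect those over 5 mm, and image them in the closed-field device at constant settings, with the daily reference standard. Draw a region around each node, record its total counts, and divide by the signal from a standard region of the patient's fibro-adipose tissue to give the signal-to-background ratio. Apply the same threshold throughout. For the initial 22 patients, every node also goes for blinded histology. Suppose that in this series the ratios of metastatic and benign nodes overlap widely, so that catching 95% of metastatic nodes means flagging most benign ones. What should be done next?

Wide overlap would seem to show that the tracer discriminates poorly, yet the reference standard, constant settings and histology could all be faultless while the calculation creates that overlap. Total counts equal mean brightness multiplied by region area. Dividing by a standard fibro-adipose region corrects for the patient's background but leaves node area in the ratio.

Nodes of 2–25 mm span roughly 150-fold in projected area, whereas metastatic tissue is plausibly only severalfold brighter than benign tissue. For illustration, a 4 mm metastatic node with five times the benign brightness gives only about a third of the counts of a 15 mm benign node. A threshold low enough to catch small positive nodes will therefore flag most ordinary benign ones. Metastatic nodes tend to be larger, but that does not rescue the small ones, which determine the threshold at 95% sensitivity.

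True biological overlap is also possible, because tracer drains into benign nodes and micrometastases occupy little tissue. This may limit eventual performance, but it cannot be assessed until the much larger area effect is removed.

The next step is to reanalyse the existing images before rejecting the tracer or changing the dose. Calculate mean counts per pixel for each node, using the cut face where bisected, and divide by mean counts per pixel in the fibro-adipose region. Check for residual dependence on size, since thickness still contributes, then rederive the threshold and within-patient rankings against histology. Separation will probably improve substantially. Validate the new threshold in further patients while continuing full histology.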